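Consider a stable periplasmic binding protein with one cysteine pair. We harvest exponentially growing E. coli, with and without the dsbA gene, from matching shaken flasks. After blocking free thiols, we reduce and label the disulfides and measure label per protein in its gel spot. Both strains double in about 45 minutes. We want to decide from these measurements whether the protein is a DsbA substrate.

Each molecule starts reduced and oxidizes with rate constant k, while growth at rate μ supplies new molecules. The reduced fraction therefore follows df/dt = μ(1 − f) − kf, settling at:

f = μ/(μ + k) = oxidation half-time/(oxidation half-time + doubling time)

If aerobic oxidation without DsbA has a five-minute half-time, f is just 0.1, so the mutant resembles wild type.

Exposing dependence requires lowering that background k. Grow both strains in entirely full, sealed screw-cap tubes beside aerated counterparts, and compare strains within each condition. The model is approximate, so check that sealing lowers mutant OmpA labeling.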